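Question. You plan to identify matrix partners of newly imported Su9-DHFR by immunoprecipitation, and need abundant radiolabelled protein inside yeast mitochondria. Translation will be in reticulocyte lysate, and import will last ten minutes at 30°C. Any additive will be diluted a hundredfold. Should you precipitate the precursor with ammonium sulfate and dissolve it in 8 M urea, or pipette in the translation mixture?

Model answer. Urea damage to the mitochondria is the obvious concern, but the final 80 mM is well tolerated. More important is that the first route treats a molecule harshly together with whatever clings to it. Such treatments seldom stop at their target, and exposed material goes first. Warm enzyme digestion, meant only to lift macrophages off a dish, also lowers staining of a surface marker, probably by cutting it.

Here the target is the DHFR fold, and the probable casualties are lysate factors that guide the precursor to mitochondria. Less bait would enter, and scarce partners could be missed.

Choose the second route, because precipitation followed by urea lowers import of DHFR bearing the strong Su9 presequence. Prewarm 50 µg of mitochondria for ten minutes at 30°C with 2 mM each of ATP and NADH. Add undiluted lysate last and mix immediately. Starting from 1% lysate by volume, titrate lysate and mitochondria until the imported signal levels off.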